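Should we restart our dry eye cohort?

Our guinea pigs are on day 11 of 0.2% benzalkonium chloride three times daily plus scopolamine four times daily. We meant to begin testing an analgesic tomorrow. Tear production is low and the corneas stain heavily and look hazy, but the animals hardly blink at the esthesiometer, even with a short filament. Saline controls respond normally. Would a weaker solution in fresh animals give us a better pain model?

Best answer: Don't restart on that evidence. Have your veterinarian examine the eyes now and apply your humane endpoints, because ulcers can progress. Where welfare allows, carry on unchanged and postpone the analgesic.

Near-anesthesia at this stage is expected, probably from acute injury. It seems logical that more exposure would keep the eye numb, yet by about day 21 the swelling and ulcers mostly settle and the cornea becomes oversensitive. Expect blinking at roughly 50 mm of filament, versus 25–30 mm in normal eyes. Starting tomorrow would superimpose your treatment on that swing.

Take your baseline on day 21. Randomize if the acute lesions have largely healed, staining and low tears persist, and sensitivity is above that of controls. Otherwise, reassess the animals' condition and test later. Treat on days 22–35 with both inducers still running, and check that a parallel vehicle group stays hypersensitive. Reduced sensitivity indicates relief only if the surface has not deteriorated.

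The numb stage has only been described qualitatively, by one laboratory, so track your cohort with repeated slit-lamp and filament examinations.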